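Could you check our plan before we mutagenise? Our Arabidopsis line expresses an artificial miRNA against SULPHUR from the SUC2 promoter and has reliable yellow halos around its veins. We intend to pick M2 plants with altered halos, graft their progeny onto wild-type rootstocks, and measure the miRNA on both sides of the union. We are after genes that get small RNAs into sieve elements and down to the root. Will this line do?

Yes, keep your line. SUC2 halos mislead when the question is local cell-to-cell spread, because phloem delivery, largely fed through primary plasmodesmata, can conceal faulty secondary plasmodesmata. That question calls for an epidermal source. You are studying phloem entry and long-distance transport, so companion cells are the right place to make the RNA.

Mutagenise, select and graft as planned, including parental scions in each batch. Divide rootstock miRNA by scion miRNA to allow for differences in production, and pursue candidates whose ratio falls below the parent's.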